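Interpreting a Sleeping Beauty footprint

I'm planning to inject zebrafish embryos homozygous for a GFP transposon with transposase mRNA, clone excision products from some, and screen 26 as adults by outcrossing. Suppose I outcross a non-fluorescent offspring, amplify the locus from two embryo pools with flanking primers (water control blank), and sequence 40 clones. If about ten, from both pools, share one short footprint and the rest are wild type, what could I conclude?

If this result were misleading despite a blank water control, the likeliest route would be previously cloned excision products entering the embryo samples during DNA extraction. The water control would miss that step, and sequence identity would not expose it, because Sleeping Beauty repeatedly leaves the same few footprints.

The proportions weigh against this. A homozygous founder should pass GFP to every offspring, so a non-fluorescent one already suggests loss of the element. If that fish carries one footprint allele and one wild-type allele, half its outcross embryos will be heterozygous, making a quarter of pooled alleles footprints, or ten of 40 clones. Contamination would have to rival abundant genomic template, reach both pools, spare the blank and happen to match that fraction. That is unlikely. Amplification bias should also be slight between alleles differing by only a few bases.

The supported conclusion is that the transposon excised in the injected founder's germline, and that the non-fluorescent offspring is heterozygous for the repaired site and transmits it at about the Mendelian frequency. The ten clones represent one inherited event, so they neither measure excision frequency nor demonstrate reinsertion elsewhere.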